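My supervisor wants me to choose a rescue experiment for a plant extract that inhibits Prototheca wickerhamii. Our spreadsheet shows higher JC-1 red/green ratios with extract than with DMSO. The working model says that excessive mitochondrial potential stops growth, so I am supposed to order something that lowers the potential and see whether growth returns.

The whole rescue assumes a direction we haven't established. There is some evidence, though sparse, that depolarizing this species with CCCP also increases red/green, so I could be trying to lower a potential that has already fallen. First I'll stain extract, DMSO and CCCP samples side by side and normalize their background-subtracted ratios to DMSO. I'll order only if CCCP lands clearly below 1 and another probe, passing its own uncoupler check, confirms the rise. Until then, our model can say only "possible mitochondrial disturbance, direction unresolved."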